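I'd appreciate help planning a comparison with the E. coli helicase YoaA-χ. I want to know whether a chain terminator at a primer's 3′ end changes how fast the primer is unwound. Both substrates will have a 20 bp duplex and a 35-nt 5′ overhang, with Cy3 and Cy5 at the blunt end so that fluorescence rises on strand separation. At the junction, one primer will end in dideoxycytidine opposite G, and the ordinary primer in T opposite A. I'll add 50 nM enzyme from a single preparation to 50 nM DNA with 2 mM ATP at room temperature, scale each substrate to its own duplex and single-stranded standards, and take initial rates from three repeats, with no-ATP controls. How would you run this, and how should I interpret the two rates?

Change the ordinary primer to end in deoxycytidine opposite G, using the same template for both substrates. As planned, the two rates would compare a change of sugar and a change of base pair together.

One pair in twenty sounds minor, but this one sits at the junction, where the helicase first enters the duplex. A terminal C:G frays less than T:A and is more stable by very roughly 1 kcal/mol, which could slow entry as much as a missing hydroxyl affects it. A slower dideoxy substrate would therefore be ambiguous, and equal rates could hide opposing effects. A faster one would be more suggestive, since it runs against the stability difference. Separate fluorescence standards cannot correct for this.

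Keep your other conditions, anneal both substrates identically, alternate their run order, and fit roughly the first 10 to 15% of unwinding, before much reannealing occurs. Report the ddC/dC rate ratio with its confidence interval. With matched sequences, a ratio clearly different from one can be attributed to the missing 3′ hydroxyl.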